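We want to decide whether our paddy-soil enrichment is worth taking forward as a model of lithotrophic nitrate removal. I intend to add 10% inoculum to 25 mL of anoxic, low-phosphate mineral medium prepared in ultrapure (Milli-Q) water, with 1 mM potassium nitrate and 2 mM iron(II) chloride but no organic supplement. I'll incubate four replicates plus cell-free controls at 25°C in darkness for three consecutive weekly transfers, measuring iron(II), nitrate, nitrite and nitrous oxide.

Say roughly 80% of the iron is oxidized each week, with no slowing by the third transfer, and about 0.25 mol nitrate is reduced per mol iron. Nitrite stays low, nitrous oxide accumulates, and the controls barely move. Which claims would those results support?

Let's balance electrons first. Oxidizing 80% of 2 mM iron(II) releases 1.6 mM electrons. We reduce about 0.4 mM nitrate, and taking that to nitrous oxide needs four electrons each, also 1.6 mM. Iron can cover the whole demand.

Could organics in the water be doing the work? Even reducing that nitrate only to nitrite would need roughly 0.2 mM organic carbon, or 2.4 mg/L. Ultrapure water typically holds around 5 µg/L, some 500 times too little. Soil carryover falls about a thousandfold over three transfers, so dependence on it should show as slowing, which we don't see.

Could nitrite be oxidizing iron chemically? Cell-free controls without nitrite don't exclude that, and it may contribute. But if heterotrophs supplied the nitrite and chemistry made the nitrous oxide, we would expect about 0.5 nitrate per iron, twice our ratio.

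We can therefore claim sustained, microbially dependent nitrate reduction coupled to iron(II) oxidation, with iron as the main electron donor, and the enrichment is worth taking forward. Denitrification is at least partly incomplete, apparently ending largely at nitrous oxide. We haven't shown carbon fixation, wholly enzymatic iron oxidation or complete conversion to dinitrogen, so labelled bicarbonate uptake and a nitrogen-15 balance come next.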